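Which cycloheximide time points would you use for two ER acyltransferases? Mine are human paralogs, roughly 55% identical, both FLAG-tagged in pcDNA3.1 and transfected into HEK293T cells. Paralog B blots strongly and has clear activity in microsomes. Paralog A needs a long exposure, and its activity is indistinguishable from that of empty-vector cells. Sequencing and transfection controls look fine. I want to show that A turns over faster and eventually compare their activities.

**Best answer:** Postpone the chase until you have tried both paralogs in another vector. Sharing pcDNA3.1 does not guarantee equal treatment, because a backbone can penalize one coding sequence enough to create nearly the whole gap. Your controls cannot detect that. How often it happens is unknown, so test your pair directly.

1. Choose a vector with a different 5′ UTR. Another CMV vector is fine if the stretch between promoter and start codon differs. Carry over the same FLAG tags and Kozak sequences.
2. Transfect the four constructs side by side from at least two preps each. Dilute lysates serially to find the quantifiable range.
3. Divide FLAG by the loading signal, then compute R = A/B for each vector in each experiment.

A reproducible change in R means that the comparison is vector-dependent. With R near one, you cannot call A intrinsically poorly expressed. If A stays low, do your chase and measure mRNA too.

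For activity, match measured protein levels, even if that takes different vectors. Subtract control-cell background and include a normally expressed, catalytically dead mutant. A may still prove the less active enzyme.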